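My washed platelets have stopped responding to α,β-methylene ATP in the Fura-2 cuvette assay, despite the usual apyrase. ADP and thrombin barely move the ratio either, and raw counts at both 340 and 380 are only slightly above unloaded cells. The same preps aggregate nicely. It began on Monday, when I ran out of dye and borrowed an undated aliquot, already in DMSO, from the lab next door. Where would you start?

Start with fresh Fura-2 AM. Counts barely above background mean the platelets haven't loaded, and the borrowed aliquot has probably hydrolysed in damp DMSO. Check its label too, as it could be more dilute than yours or the cell-impermeant form.

Dissolve new dye in anhydrous DMSO, split one prep, and load with each stock at 2 to 5 µM for 45 minutes at 37°C. Wash, then test with thrombin. Counts several times background and a brisk ratio rise with the new dye settle it. If both stay dim, check the lamp and settings with Fura-2 free acid, then try loading with 0.02% Pluronic.

Once thrombin works, retry α,β-methylene ATP promptly, with apyrase and 1 to 2 mM external calcium. Freeze the new dye in dry, dark, single-use aliquots.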